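Designers of surgical microscopes might reasonably assume that background light fades toward the red, as tissue's own glow does. Leaked lamp light can reverse that trend. A fit allowing only a falling background then blurs, and probably understates, weak tumour-marker signals.

Crystallographers likewise trust that the zinc they added is the metal in their enzyme. When it is really manganese, the software can compensate by making the supposed zinc look more mobile or less abundant. In both fields, an unquestioned setting distorts whichever numbers remain adjustable.

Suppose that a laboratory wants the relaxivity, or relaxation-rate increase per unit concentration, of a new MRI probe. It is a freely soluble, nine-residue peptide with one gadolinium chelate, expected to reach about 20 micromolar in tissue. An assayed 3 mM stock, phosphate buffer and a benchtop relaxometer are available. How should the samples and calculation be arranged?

The tempting choice, a line through a few convenient dilutions, has its own unquestioned setting: every molecule performs equally at every concentration. Yet even short, water-loving conjugates can double their relaxivity between about 0.02 and 2 mM, apparently by clustering. The slope would absorb that gain and oversell the dilute probe.

Instead, make eight dilutions spanning 0.02–2.5 mM. Measure each relaxation rate, 1/T1, subtract the buffer's rate, and divide by that sample's concentration. Replicate the buffer and weakest samples, where small errors matter most. Publish one relaxivity only if the results agree. If they rise, publish the curve, and label the value near 0.02 mM with its concentration.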